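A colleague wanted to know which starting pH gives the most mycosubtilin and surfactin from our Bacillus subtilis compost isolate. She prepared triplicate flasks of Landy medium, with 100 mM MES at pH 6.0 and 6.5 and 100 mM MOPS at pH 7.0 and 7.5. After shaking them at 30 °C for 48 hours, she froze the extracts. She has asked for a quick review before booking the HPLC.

I recommend a rerun with 100 mM MOPS alone at every pH. At 100 mM, MES can cut mycosubtilin roughly sixfold and depress surfactin too, so her acidic flasks could look falsely poor. MOPS allows slightly more drift, which she should accept and record. Evidence across strains is thin, but she can check hers by comparing both buffers at pH 6.5.

She should also sample every 12 hours for at least 72 hours. Surfactin may accumulate mostly after her harvest, whereas mycosubtilin can peak and then fall.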